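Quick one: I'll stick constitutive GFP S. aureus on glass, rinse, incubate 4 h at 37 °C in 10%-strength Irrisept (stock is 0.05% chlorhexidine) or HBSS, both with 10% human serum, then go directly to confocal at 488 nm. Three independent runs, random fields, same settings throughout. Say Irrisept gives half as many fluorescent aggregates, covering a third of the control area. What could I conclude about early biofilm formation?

A tenfold dilution gives 0.005% chlorhexidine, or 50 µg/mL. Typical inhibitory concentrations for S. aureus are roughly 1 to 4 µg/mL, so even with some binding to serum, a real effect is what I'd expect. Both arms start with attached cells and contain the same serum, so the comparison concerns what happens after attachment.

Since you image without washing, could the solution simply be hiding the GFP? It would have to absorb the light or quench the protein enough to push whole aggregates below your threshold. Chlorhexidine absorbs in the ultraviolet and is essentially transparent at 488 nm and across the green emission. The rest of Irrisept is almost entirely water, and at one part in ten in buffered medium it should barely move the pH. Cells with badly damaged membranes may lose fluorescence, but that is part of the antibacterial action. Direct interference is therefore not a credible explanation for a threefold drop in coverage.

Half as many aggregates covering a third of the area means that the remaining ones average about two-thirds of the control footprint, so they are both fewer and smaller. Average the fields within each run and use the three runs as your replicates. Growth inhibition, killing and detachment could all contribute, and GFP area doesn't separate them or provide a viable count.

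Provided the runs agree, you can conclude that 10%-strength Irrisept, present for four hours in 10% human serum, reduces early biofilm formation by S. aureus already attached to glass, giving about 50% fewer fluorescent aggregates and 67% less coverage than HBSS.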